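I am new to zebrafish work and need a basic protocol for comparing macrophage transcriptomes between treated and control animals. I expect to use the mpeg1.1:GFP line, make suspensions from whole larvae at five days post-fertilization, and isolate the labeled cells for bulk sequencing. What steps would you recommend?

Build the protocol around verifying what you isolate. At this stage, whole-larva GFP sorts bring along several other immune cell types and some cells expressing skin and collagen genes. Sequenced directly, they give a blended profile in which altered cell numbers can mimic altered expression.

1. Decide on a minimum purity, with 95% a reasonable choice.
2. Examine sorted cells from every condition by two-color HCR in situ hybridization. Use *mfap4* for macrophages and a cocktail of *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2* for the rest. Test the probes on intact larvae, and run a no-probe control.
3. Work out what percentage have the macrophage signal alone.
4. Where that is insufficient, try introducing a red *mfap4* reporter and selecting live, doubly labeled singlets. The gain in purity and the cost in lost subsets are both uncertain, so reassess those cells and the GFP-only leftovers.
5. Keep gates consistent, and review the markers again after sequencing.

Reserve bulk macrophage profiling for sorts that meet your minimum, and turn to single-cell RNA-seq if you cannot reach it.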